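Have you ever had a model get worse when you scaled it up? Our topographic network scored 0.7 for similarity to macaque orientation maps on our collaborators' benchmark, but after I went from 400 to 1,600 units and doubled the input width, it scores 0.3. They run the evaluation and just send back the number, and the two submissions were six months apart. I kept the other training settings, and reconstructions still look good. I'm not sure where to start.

Scaling up can make a topographic model worse, but first ask your collaborators to rescore the exact 400-unit submission. In six months their code, reference data or preprocessing may have changed. If it no longer gets 0.7, sort that out before retraining.

If it does, my best bet is the neighborhood width. Your sheet went from 20×20 to 40×40, so the same radius spans half as much of it, which can give more, relatively smaller domains and poorer global order. Try doubling the radius throughout its schedule. Good reconstructions tell you little here, since you could shuffle the units' positions without affecting them.

Next, check the loss balance. Doubling the input width quadruples the pixels, so a summed reconstruction loss can swamp an averaged topographic penalty. Reweight to restore the old ratio. The larger map may also need longer to organize, so extend training if it is still changing between late checkpoints.

While you wait, plot both orientation maps and compare selectivity, column spacing and pinwheels per squared column spacing, which is near 3.14 in the species measured carefully. If the new map looks equally healthy, ask whether the benchmark assumes a particular grid or stimulus size. Failing that, train 1,600 units on the old input and 400 on the new, with three seeds each, to separate the two changes from chance.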